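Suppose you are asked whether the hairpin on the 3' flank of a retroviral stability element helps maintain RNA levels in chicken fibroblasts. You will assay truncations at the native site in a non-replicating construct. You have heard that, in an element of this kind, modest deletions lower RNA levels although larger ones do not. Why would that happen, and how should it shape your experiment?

**1. Why can removing more RNA bring activity back?**

The recovery is real in that element, but its cause has not been settled. Shallower cuts might disturb folding in the dispensable region, though one failing cut leaves the hairpin sequence complete. Alternatively, the junction with downstream RNA, or the distance to it, might matter. Every cut alters both, so truncations alone cannot separate these ideas.

**2. Would three low readings in succession show that the hairpin is needed?**

No. In the known case, such a run is followed by near-normal levels once the hairpin is entirely gone. An active construct lacking the hairpin shows that it is unnecessary at that site, and this conclusion needs no mechanism.

**3. What should you build and measure?**

Build two or three deletions deeper than the inactive ones, including a complete removal of the hairpin. Measure replicate RNA levels against full-length and no-element controls. If none recovers, retain the last active boundary and test an equally long scrambled substitute. If the hairpin-free construct is active, report the hairpin as dispensable at the native site.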